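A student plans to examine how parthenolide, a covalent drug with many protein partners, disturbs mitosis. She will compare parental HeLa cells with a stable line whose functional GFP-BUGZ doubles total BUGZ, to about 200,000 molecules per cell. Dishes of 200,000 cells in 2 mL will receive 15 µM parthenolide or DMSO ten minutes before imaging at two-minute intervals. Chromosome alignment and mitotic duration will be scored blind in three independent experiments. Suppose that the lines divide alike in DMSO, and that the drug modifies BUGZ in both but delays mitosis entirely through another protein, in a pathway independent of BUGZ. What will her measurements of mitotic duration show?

Parthenolide is an electrophile that forms covalent bonds with accessible cysteines on many proteins. Modifying one protein affects its action on another only if the two are functionally linked or the first consumes enough drug to lower the available concentration.

Could the extra BUGZ soak up enough drug to protect the cells? Each dish receives 30 nmol of parthenolide, or about 2 × 10¹⁶ molecules. The stable line has roughly 100,000 extra BUGZ molecules per cell, or 2 × 10¹⁰ per dish. Even if each captured ten drug molecules, they would remove only about 0.001% of the dose. Parthenolide also crosses membranes readily, so the medium replenishes what reacts inside the cells. The protein responsible for the delay therefore sees essentially the same exposure in both lines.

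She will find that parthenolide lengthens mitosis relative to DMSO by the same amount in parental and GFP-BUGZ cells, within experimental variation. Doubling BUGZ will give no rescue, even though the drug does modify it.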